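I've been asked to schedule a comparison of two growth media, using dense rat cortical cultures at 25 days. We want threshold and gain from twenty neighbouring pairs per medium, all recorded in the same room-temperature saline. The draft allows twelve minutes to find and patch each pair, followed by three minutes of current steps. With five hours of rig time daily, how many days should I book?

Different ion concentrations in the media would be most people's worry, but everything is recorded in one saline.

What catches my eye is that manipulation runs straight into measurement. A living sample can respond to the procedure, and two groups needn't respond equally. I remember that Candida mutants lacking the sugar trehalose die during ordinary saline dilution, probably from osmotic shock, so colony counts shortchange them even when every strain is handled alike.

My equivalent of dilution is the second pipette. Its approach and seal mechanically provoke a calcium wave, and responding neighbours have thresholds about 2 mV lower a minute or two later. The share of responders varies widely between fields. I would overestimate excitability, and if the media affect the wave's spread, I could mistake that for a difference in resting properties. Input resistance wouldn't alert me, because it doesn't move.

So each pair gets ten minutes after its last seal before I collect anything, identically for both media. That turns fifteen minutes into twenty-five, or twelve pairs a day at best. Forty pairs need four days, and I'll book a fifth for a pilot and for failed approaches, each of which restarts the wait. In the pilot, I'll take a recovered cell's baseline, seal its neighbour, and retest at two, five and ten minutes. Responders, analysed separately, should be back at baseline by ten.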